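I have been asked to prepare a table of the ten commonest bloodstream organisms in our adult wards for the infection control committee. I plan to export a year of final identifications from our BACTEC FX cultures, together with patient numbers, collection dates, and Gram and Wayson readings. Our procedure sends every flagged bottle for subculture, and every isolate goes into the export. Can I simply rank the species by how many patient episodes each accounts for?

The smear columns make me pause, because staining does not treat species equally. In adult Plus Aerobic and Lytic Anaerobic bottles, Gram and Wayson together miss Candida albicans at least one time in ten, against about one in a hundred or less for Staphylococcus aureus. That is why yeasts make up about half of the isolates from bottles with two blank smears. If I were predicting growth from those bottles alone, the ordinary ranking would be a poor guide. I would also undercount C. albicans if only bottles with visible organisms were plated.

But every flagged bottle here is subcultured, and every isolate is exported. A yeast that nobody saw down the microscope gets its row just as an obvious staphylococcus does. The committee wants overall frequency, and the smear has no say in what I count. Ordinary prevalence is the right measure.

So these are my steps.

1. I will export all final identifications for the year, keep the adult wards and standardize the species names.
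2. I will apply our existing contaminant rules and list the excluded isolates separately.
3. I will merge repeat isolates of one species from one patient using the committee's usual episode window, which I will state under the table.
4. For mixed infections, I will count each species once.
5. I will divide each species' episode count by the total of those counts across all species and multiply by 100.
6. I will sort from highest to lowest, show counts beside percentages and group everything below tenth place as other organisms.

Adjusting for stain misses would add back isolates that are already in the file and would overstate Candida. I will leave the smear columns out of the calculation and send the committee the straightforward ranking.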